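A measurement that responds to several things overstates any one of them that receives all the credit.

Certain accessory proteins give the sodium channel Nav1.9 a brief "resurgent" current when voltage is stepped back down. A slower current flows even without them, probably through channels reopening. Taking the largest current anywhere in the step can thus report resurgence where there is none.

Likewise, warm citric acid can etch magnetic nanoparticles, releasing iron that barely heats in an alternating field. An assay of total iron counts this debris as particles, exaggerating their mass and understating their heating power per gram.

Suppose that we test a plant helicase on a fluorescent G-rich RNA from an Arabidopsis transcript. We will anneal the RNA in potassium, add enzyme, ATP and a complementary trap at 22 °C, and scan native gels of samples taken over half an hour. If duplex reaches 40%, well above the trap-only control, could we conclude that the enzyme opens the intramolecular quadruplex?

Duplex carries no record of its origin, so it pools every source. In potassium, those may include quadruplexes built from several strands.

| Role | Channel | Particles | RNA |
|---|---|---|---|
| Reading | Maximum current | Total iron | Duplex |
| Intended source | Resurgence | Magnetic cores | Intramolecular fold |
| Other source | Slow current | Etched iron | Intermolecular form |

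The reading may overstate intramolecular unfolding, possibly by its entire value. Which form this plant enzyme prefers is unknown, and the comparison cannot tell us. The conclusion must wait for evidence that the intramolecular band shrinks.

- Assign bands with folded RNA, a duplex marker and lithium-annealed RNA. The intramolecular form typically runs fastest, while the intermolecular form runs slowest and should diminish in lithium.
- Express every species as a fraction of all the RNA in its lane.
- Calculate unfolding as 1 − m(t)/m(0), where m is the intramolecular fraction, and compare replicates with trap alone.
- If m holds steady, report no detectable intramolecular unfolding, even with 40% duplex.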